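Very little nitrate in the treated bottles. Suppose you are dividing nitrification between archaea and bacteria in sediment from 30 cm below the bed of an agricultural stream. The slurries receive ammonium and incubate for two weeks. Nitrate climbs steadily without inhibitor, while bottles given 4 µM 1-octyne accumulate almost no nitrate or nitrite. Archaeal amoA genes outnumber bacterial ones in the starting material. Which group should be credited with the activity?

Most people would subtract the octyne rate from the control rate and conclude that archaea contribute little. Here that reading is correct.

The subtraction misleads when substantial nitrate keeps forming under octyne while bacteria keep growing, as happens in two-week, ammonium-amended slurries of shallow stream sediment. Assigning that nitrate to archaea inflates their share, and bacterial amoA growth has to be compared with and without the inhibitor.

Your octyne bottles, however, make almost nothing beside an active control, so there is almost nothing to misassign. Any bacteria escaping inhibition could only add to the small remainder, making the true archaeal share smaller still. The gene counts do not contradict this, since archaea can be much more numerous than bacterial ammonia oxidizers without doing much of the nitrifying. There is no need for a higher dose or a repeat incubation.

Calculate both rates from nitrate plus nitrite, take the difference as usual, and report that archaea contribute little to nitrification in these slurries.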